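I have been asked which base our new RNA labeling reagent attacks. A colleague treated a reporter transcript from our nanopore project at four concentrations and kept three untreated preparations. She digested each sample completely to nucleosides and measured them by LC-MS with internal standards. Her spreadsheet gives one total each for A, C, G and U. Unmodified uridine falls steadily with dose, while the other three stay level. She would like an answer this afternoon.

The RNA was digested to single nucleosides before measurement, so each signal belongs to the base it names. I would distrust a pooled U result from R9.4.1/Guppy direct RNA reads, where modified cytidine can raise errors mainly at uridine. That would call for ranking positions against unmodified controls. Here there is no base-caller and no neighboring sequence, so the totals will do. I will divide each nucleoside's amount, corrected for input, by its untreated mean, confirm that the loss exceeds control scatter, and report uridine as the target.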